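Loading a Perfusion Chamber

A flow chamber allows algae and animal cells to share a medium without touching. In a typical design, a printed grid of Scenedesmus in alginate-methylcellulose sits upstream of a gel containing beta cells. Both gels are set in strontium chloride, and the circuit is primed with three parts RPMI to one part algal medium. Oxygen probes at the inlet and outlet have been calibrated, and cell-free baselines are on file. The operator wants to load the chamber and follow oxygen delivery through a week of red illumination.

The usual practice is to mount the gels straight from the crosslinker and start the pump, but this can kill the algae over several days, however normal they look at loading. The algal medium in the blend does not protect them.

Immediately after draining the strontium, submerge the grid for five minutes in TRIS-phosphate algal medium, made with nitrate in place of ammonium. Only then mount it. Time this step, because a quick flush helps little. Since the mechanism is unknown, confirm the benefit in your chamber by comparing soaked and unsoaked grids through day seven.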